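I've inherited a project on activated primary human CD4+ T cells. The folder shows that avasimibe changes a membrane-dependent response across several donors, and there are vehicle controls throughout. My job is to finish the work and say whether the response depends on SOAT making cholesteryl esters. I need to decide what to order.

Most people would first check ester loss and viability, then credit SOAT. But I'd miss avasimibe's suppression of glucosylceramide synthase, which pushes plasma membrane ceramide up and hexosylceramide down, rivalling the synthase blocker D-PDMP. That rests on sparse evidence, so I'll quantify both lipids here.

I also need pactimibe, to deplete esters equally while sparing the synthase, and eliglustat, to block the synthase selectively. D-PDMP is too promiscuous for a match to persuade me. If the response follows pactimibe only, with sphingolipids unchanged, I'll favour SOAT. If it follows eliglustat only, I'll favour the synthase.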